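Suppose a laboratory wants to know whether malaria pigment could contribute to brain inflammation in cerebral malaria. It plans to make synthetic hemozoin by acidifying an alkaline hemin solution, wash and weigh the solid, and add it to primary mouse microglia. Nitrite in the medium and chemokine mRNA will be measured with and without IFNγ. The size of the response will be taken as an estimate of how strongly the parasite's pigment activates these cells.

Control how the crystals form, because equal weights of hemozoin need not be equal stimuli. Rapid or unstirred acid addition gives aggregated crystals of about 0.1 µm. In at least one mouse macrophage line, these induce more chemokine mRNA and boost IFNγ-induced nitric oxide further than the same mass of parasite-sized synthetic crystals. Whether microglia rank them this way has to be tested.

To prepare parasite-sized material, stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while adding propionic acid dropwise over 20 minutes, to about pH 4. Leave the mixture unstirred at 70°C for 18 hours. Give the solid three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water, and then three alternating washes in methanol and water. Dry it under vacuum over phosphorus pentoxide.

The usual infrared bands cannot tell the two products apart. Look instead for uniform 0.8–1.0 µm crystals by scanning electron microscopy, and for (031) and (131) X-ray powder diffraction peaks about 0.3° wide at half height with Cu Kα radiation, allowing for the instrument.

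Test any doubtful batch beside verified crystals on the microglia at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure chemokine mRNA as well as 24-hour nitrite, which misses some differences. Replace a batch that repeatedly disagrees. If both batches produce a response and agree, keep the doubtful one for that readout alone.

Correct size does not ensure natural activity, and nanocrystals do not necessarily exaggerate it. Acid-precipitated hemozoin of unmeasured size can give less nitric oxide than natural pigment in IFNγ-treated mouse macrophage lines. The laboratory should therefore finish by comparing its batch with natural pigment at equal heme doses. It should adopt the synthetic material for readouts where they match, and elsewhere report the gap and confirm its key microglial findings with natural pigment.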